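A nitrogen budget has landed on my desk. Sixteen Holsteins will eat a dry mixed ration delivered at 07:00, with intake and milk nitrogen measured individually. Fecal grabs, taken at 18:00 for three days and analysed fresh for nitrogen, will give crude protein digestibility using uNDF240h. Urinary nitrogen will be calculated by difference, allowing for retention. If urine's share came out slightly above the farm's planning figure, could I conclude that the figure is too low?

The usual fear is losing ammonia in the drying oven, but we'll analyse fresh material.

Still, I'm building a 24-hour balance from a ratio seen at just one hour. If that ratio oscillates, every repeat at that hour leans the same way, and any term found by subtraction inherits the error in reverse.

Here the hour is eleven after feeding. The marker tends to be concentrated then, probably because digesta travel unevenly with meals and rumination, and protein digestibility is among the estimates affected. I'd likely overstate it, put too little nitrogen in feces, and assign the remainder to urine. A small excess wouldn't justify changing the planning figure, and I have no dependable size for the protein bias.

The schedule has to change. For cows fed a dry ration once each morning, fecal uNDF240h and the digestibility derived from it tend to be at their lowest 0–4 hours later and near their highest at 12. I'll request 15:00 samples, eight hours after delivery, over three days. Failing that, I'll average 19:00 and next-day 07:00 samples. Either should give me a fairer daily fecal term before I subtract anything.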